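Consensus land cover maps are meant to tell ecologists what habitat lies where. Their scores also record how well the source maps agree, however, so a species living in poorly classified terrain can appear to avoid nearly every habitat.

Chemical labelling is meant to reveal how compactly a new protein sits within the ribosome. But maximum labelling varies among constructs, possibly because outside structure blocks access, so weak labelling can falsely suggest compaction. Both readouts blend the target property with how accessible it is to measurement.

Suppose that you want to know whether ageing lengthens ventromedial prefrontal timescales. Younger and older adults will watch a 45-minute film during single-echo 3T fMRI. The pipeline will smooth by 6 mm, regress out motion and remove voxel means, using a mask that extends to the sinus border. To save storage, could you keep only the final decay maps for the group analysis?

The groups may differ in how well they can be measured. If that influences the score, keeping only the score makes the two contributions inseparable.

| Readout | Intended meaning | Other contributor |
|---|---|---|
| Cover score | Habitat amount | Map agreement |
| Labelling | Compaction | Construct's maximum |
| Decay time | Neural persistence | Signal quality |

The table cannot supply the direction. Empirically, poor signal in this region can accompany longer decay, probably through slow noise. If older adults have poorer signal, you could wrongly conclude that their cortex has slowed.

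Because laboratories report differing results, keep what you need to check. Save each voxel's mean before denoising and its temporal standard deviation, whose ratio is the temporal signal-to-noise ratio (tSNR). Plot decay against tSNR, and include tSNR as a covariate in the age comparison. Arrange an independent acquisition too, adjust it separately, and test whether the remaining age pattern repeats.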